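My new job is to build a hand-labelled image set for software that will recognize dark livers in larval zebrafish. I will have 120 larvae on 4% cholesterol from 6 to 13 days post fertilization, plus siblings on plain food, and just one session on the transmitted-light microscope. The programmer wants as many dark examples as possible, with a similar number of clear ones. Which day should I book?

Day 14 is tempting, but I could expect only about 80 to 90 dark examples, since roughly a quarter to a third of cholesterol-fed livers are clear at that point. Skipping food for 24 hours does not fix that. Following a 48-hour fast, close to all of them are dark, and the plain-food siblings still supply clear examples. I need to treat both groups alike so the software cannot learn from gut contents. I am booking day 15 and withholding all food after the last meal on day 13.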